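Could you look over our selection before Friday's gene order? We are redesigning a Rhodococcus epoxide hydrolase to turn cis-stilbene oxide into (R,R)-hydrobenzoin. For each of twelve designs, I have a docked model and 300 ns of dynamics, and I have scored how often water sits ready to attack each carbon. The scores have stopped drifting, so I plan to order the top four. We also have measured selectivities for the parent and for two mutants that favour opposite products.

Your top four could make the wrong enantiomer. With phenyls on the reacting carbons, even converged pose counts can perform like coin tosses, apparently because the deciding clashes and ring alignment emerge only in the transition state.

Keep all twelve designs. Cut a 300–350-atom active-site cluster from each, and optimize both competing transition states with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and SMD solvation corrections (dielectric 4) to 6-311+G(2d,2p) single-point energies. Favour large positive values of E(unwanted) − E(wanted). Validation of this approach is limited, so first reproduce your three known preferences, and trust direction over magnitude.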